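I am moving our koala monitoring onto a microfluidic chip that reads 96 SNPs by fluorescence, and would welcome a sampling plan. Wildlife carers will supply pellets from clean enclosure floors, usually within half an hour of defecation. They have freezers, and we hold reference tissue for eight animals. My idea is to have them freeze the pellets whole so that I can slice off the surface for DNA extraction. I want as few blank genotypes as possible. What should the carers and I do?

Have the carers try making a surface wash before they freeze anything. With capture sequencing, your proposed handling leaves about two thirds of koala loci blank, against about a sixth for washes, which come close to tissue. Those fractions aren't established for a fluorescence chip, so start with the eight reference animals.

1. Ask for matched fresh pellets, and have one frozen whole for slicing.
2. Have the other placed, within two hours, in a 5 mL tube containing 800 µL of CD1 from the PowerFecal Pro kit. The carer inverts it ten times, removes the pellet and freezes the buffer at once at −20°C. Neither the shaking nor the removal should be skipped.
3. Within a month, take that buffer into the kit, incubating for one hour at 65°C and vortexing for seven minutes at full speed. Complete the extraction, elute in 100 µL and reduce to 50 µL.
4. Run both preparations on the chip. Count blanks, then check the called genotypes against tissue.

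Give every carer wash tubes if the washes produce fewer blanks and match the references.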